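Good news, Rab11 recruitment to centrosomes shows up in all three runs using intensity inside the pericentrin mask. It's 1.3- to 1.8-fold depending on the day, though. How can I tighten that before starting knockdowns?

I'd start with background subtraction and normalization, which you can test on the images you already have. That said, 1.3- to 1.8-fold in three independent runs is respectable, and some of that spread will remain whatever you do.

Subtract a cell-free background, then divide centrosomal Rab11 by the same cell's mean Rab11 to cancel differences in staining and illumination. Next, check whether the pericentrin mask area varies by day or treatment. Thresholded masks change with staining brightness, and pericentrin expands as cells approach mitosis. A fixed circle about 2 µm across, centered on the pericentrin spot, is usually steadier. Rab11 endosomes can gather beside that spot, where a tight mask misses them, so check a few line profiles per condition and widen the circle for all conditions if the peaks fall outside it. Sum the same number of slices around each centrosome and exclude mitotic cells.

If the spread survives that, look at the cultures. Plot control and treated values separately for each day. A wandering baseline points toward confluence or time since feeding, so standardize seeding and medium changes. A steady baseline with a variable response points toward the treatment, so use single-use aliquots and stagger the wells to keep timing exact. Keep everything warm until fixation, since recycling is sensitive to temperature. If duplicate coverslips differ as much as days do, sample more cells, aiming for 50 to 100 per condition in fields chosen without looking at Rab11.

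Give the reanalysis an afternoon, lock the settings and start the knockdowns even if the range hardly narrows. Include a non-targeting control with and without the recruitment condition in every run, stain everything together, and compare log fold changes paired by day. Plan on four or five runs if you expect only partial loss. Keep recording pericentrin intensity and total Rab11 too, so that a knockdown that disrupts the centrosome or lowers Rab11 levels isn't mistaken for a specific recruitment defect.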